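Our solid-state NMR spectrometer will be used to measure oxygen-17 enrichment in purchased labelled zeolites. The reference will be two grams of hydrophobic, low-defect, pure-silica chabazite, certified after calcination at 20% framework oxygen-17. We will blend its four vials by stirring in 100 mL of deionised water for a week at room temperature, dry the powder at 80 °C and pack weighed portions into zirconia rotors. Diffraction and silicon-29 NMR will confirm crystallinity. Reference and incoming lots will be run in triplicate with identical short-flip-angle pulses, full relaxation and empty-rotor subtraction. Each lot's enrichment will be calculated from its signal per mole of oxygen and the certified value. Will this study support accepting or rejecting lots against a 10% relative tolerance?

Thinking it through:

Oxygen-17 is quadrupolar, so different sites can respond unequally to a pulse, but short flip angles and full relaxation make the intensities comparable. Zirconia contributes its own natural-abundance signal, which your empty-rotor subtraction removes. Adsorbed water could distort the weighed mass, although a dried hydrophobic reference should retain little. None of these looks likely to undermine the reference.

The blending water, however, is also a large reservoir of unlabelled oxygen. Two grams of silica contain about 0.067 mol of oxygen, while 100 mL of water contains about 5.6 mol, over eighty times as much, at only 0.038% oxygen-17. Complete exchange would take your reference from 20% to roughly 0.3%, so equilibrium offers no protection and you are relying entirely on slow kinetics.

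Zeolite frameworks can exchange oxygen with liquid water at room temperature, as bonds open by hydrolysis and close again without destroying the structure. A hydrophobic, low-defect silica should exchange more slowly than an aluminosilicate, but it still has surface silanols and admits some water molecules, and a week followed by warm drying is a long exposure. Diffraction and routine silicon-29 NMR would look essentially unchanged, because the same framework remains with different isotopes in it.

Little loss is needed to matter. If the reference fell from 20% to 18% while you still used the certified value, every lot would read about 11% too high, exceeding your whole tolerance. Deficient lots could pass, and triplicates would agree perfectly well because they share the error.

As written, the study would not support those acceptance decisions. I cannot predict the extent of exchange in this particular chabazite, but the risk is substantial and your checks would miss it. Blend the four vials dry and keep the powder sealed away from moisture, so that the certificate still applies. With that change, I would expect the comparison to be adequate for a 10% tolerance.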